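# Rp-8-CPT-cAMPS misses PKA-dependent CEM T cell responses at high CXCL12 but partly inhibits them at a three- to fourfold lower dose

When H89 blocks a response and the more selective PKA antagonist Rp-8-CPT-cAMPS does not, it is natural to blame H89's other targets. In CEM T cells on VCAM-1, that reasoning misleads: PKA contributes to CXCL12-induced deformation. H89 (10 µM, 30 minutes) blocks deformation and lessens the accompanying loss of centrosomal actin. Rp-8-CPT-cAMPS rounds resting cells and raises their centrosomal actin, yet counters these responses only when the stimulus is weakened.

The antagonist competes with cAMP, so extra cAMP from strong stimulation may outcompete it. This explanation isn't proven, and the drug might instead shift the baseline enough that only a strong stimulus overcomes it.

Although CXCR4 is considered Gi-coupled, CXCL12 raises cAMP in CEM cells, at least partly through calcium. Both cAMP and PKA activity start rising within about half a minute, well before deformation.

1. Keep Rp-8-CPT-cAMPS at 200 µM for 30 minutes and lower the stimulus. Reduce coated CXCL12 from 1 to 0.3 µg/ml for deformation, and soluble CXCL12 from 100 to 25 ng/ml for centrosomal actin. Read out at five minutes and expect partial inhibition. Centrosomal actin can still fall but stays above the untreated resting level.

2. Include vehicle and antagonist at zero, low and full CXCL12, and measure each response from that treatment's own unstimulated baseline. Count inhibition only when the stimulus-induced change shrinks while vehicle-treated cells still respond clearly.

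3. Confirm with an inhibitor that does not compete with cAMP. The PKA-anchoring disruptor Ht31 (20 µM, one hour) works: it prevents deformation at the full CXCL12 dose, whereas its control peptide Ht31-P does not.

4. Measure cAMP instead of inferring it from receptor coupling. Imaging TEpacVV for cAMP and ExRaiAKAR2 for PKA every ten seconds captures both rises. BAPTA-AM (20 µM, 30 minutes) reduces the cAMP rise.

In primary human T cells, H89 blocks both responses. At rest, it raises their centrosomal actin without appreciably rounding these already round cells, so shape alone can hide a resting effect. The low-dose inhibition and calcium-dependent cAMP rise hold for CXCL12 in CEM cells; don't assume they extend to primary cells, other cell types or other agonists. Lowering the stimulus is still the place to start in similar systems. Pursuing H89's other targets remains right when a response persists while PKA is demonstrably suppressed.

When a cAMP-competitive inhibitor affects resting cells but spares the stimulated response, lower the agonist three- to fourfold before blaming H89's off-target effects.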